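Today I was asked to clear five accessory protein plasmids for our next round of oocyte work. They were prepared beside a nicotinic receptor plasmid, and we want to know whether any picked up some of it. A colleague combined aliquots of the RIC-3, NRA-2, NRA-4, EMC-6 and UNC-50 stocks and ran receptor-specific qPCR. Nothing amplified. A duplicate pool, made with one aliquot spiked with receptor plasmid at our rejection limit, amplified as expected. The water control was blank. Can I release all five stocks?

The essential step is to confirm that one contaminated stock would have shown up in this mixture, and the spiked duplicate does that. It went through the same fivefold dilution, in the same background DNA, and was still detected.

These names do make me pause over a negative pool. When the proteins are expressed together in oocytes, they can interfere and erase a current that one alone would support. If I were screening for rescue, I would add each candidate separately to receptor plus RIC-3.

In this tube, though, they are only plasmids. Nothing is translated and no receptor has to assemble. Contaminating copies from the different stocks simply add together, and the spike shows that neither dilution nor PCR inhibition hides an amount we care about. Five separate assays would not change my decision.

I will record all five stocks as below our contamination limit, file the control traces with that entry, and release the plasmids for transcription. Individual testing can wait until a pool comes up positive.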